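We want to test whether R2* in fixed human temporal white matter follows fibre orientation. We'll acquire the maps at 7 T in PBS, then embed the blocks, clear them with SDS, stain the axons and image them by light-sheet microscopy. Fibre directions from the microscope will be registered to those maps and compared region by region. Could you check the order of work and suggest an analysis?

Your order is right. MRI combined with clearing becomes hard to interpret when contrast lost after SDS is credited to lipids, because the tissue swells while the lipid leaves. That calls for a further scan in thiodiethanol and for caution about any lipid share. Your maps are all acquired before clearing, and you are comparing them with geometry, so there is no loss to explain. The uncleared scan is the proper reference, since cleared tissue lacks the original composition whether swollen or shrunk.

Equilibrate the blocks in PBS, remove trapped air and keep the temperature steady. Record each block's orientation relative to the main field, and take a detailed structural image for landmarks. Then clear, stain and image as planned.

Register the microscopy to the MRI using vessels and outlines, allowing for deformation during processing, and reorient the fibre directions with that transform. For each region, calculate the angle between the fibres and the field, and plot R2* against it. Go ahead with the MRI session you have planned.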